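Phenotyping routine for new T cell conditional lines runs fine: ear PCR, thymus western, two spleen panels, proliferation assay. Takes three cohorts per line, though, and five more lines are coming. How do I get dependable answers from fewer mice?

Take every readout from the same animals, so that one cohort does the work of three. A thymus and spleen normally provide ample cells for your whole routine.

- Use the ear PCR to choose about six knockouts and six littermate controls at six to eight weeks, balanced for sex. Check that number against the variance in your existing data, since subtle effects need more.
- Harvest over two or three days with both genotypes each day, which builds in independent repeats.
- Snap-freeze 5 to 10 million thymocytes per mouse and run the westerns together later. Stain another million for CD4 and CD8 to catch developmental defects.
- Allow 1 to 2 million splenocytes per panel, and purify naïve T cells from the remainder plus lymph nodes for proliferation, at about 50,000 to 100,000 per well.

Save a pellet of peripheral T cells too, because good thymic deletion can conceal escapees in the spleen. Cryopreserve spare cells so that a failed stain doesn't cost another mouse. If a line loses naïve T cells, rare undeleted cells may have refilled the CD44-high compartment, even in young mice with normal CD44-high frequencies. Before interpreting that line, sort naïve and CD44-high cells of both CD4 and CD8 lineages from the spares and run PCR for the floxed and deleted alleles, since a bulk pellet can't show which subsets are mutant.

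Breeding Cre-positive flox/flox to Cre-negative flox/flox makes every pup a knockout or control, and one Cre-only comparison can serve lines sharing a driver and background. Rehearse the combined harvest on surplus mice, and reserve second cohorts for borderline results or lines too lymphopenic to supply every assay.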